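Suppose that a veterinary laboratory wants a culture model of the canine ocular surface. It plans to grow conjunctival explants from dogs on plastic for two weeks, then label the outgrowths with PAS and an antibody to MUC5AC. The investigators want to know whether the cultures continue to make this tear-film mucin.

A claim about production needs a measurement of the product. Human bulbar outgrowths on plastic in keratinocyte serum-free medium remain MUC5AC-positive and release mucin at day 14, although their transcript is undetectable and their lysates hold almost no full-size protein. The same behavior is unproven in dogs, but immunoblotting is the place to start.

Reserve fresh dispase-isolated cells from each animal, and harvest its outgrowths on days 7 and 14. Separate reduced lysates on a 3–8% Tris-acetate gel at 12 µg protein per lane, and probe with an antibody validated for canine MUC5AC. Locate the full-size smear in the fresh sample (the human one runs around 500 kDa) and quantify that region per microgram in every lane. Exclude smaller bands, which can persist as the transcript falls.

To check the stain in this species, compare the positive fraction with RT-qPCR in one dog's fresh cells and day-14 sister wells, including a no-primary-antibody control. A much steeper fall in transcript means that staining overstates production. Judge the model by the share of each animal's full-size protein that it retains.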